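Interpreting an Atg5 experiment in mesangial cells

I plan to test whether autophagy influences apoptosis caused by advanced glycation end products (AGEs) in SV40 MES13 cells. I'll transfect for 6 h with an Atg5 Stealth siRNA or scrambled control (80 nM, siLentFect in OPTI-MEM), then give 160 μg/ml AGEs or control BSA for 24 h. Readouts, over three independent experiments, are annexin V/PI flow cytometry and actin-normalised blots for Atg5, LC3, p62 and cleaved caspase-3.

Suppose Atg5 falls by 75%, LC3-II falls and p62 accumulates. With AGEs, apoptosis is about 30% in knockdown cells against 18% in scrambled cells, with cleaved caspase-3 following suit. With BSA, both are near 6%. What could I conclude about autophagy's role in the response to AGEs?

Let's start with what we detect. Annexin V reports accessible phosphatidylserine, so necrotic cells can stain too, and AGEs can add some fluorescence. Neither would produce matching caspase-3 cleavage on a blot, so we can accept the extra apoptosis. Likewise, low LC3-II alone could mean faster turnover, but alongside Atg5 loss and p62 accumulation it indicates impaired autophagy.

Now suppose autophagy offered no protection. We would expect about 18% apoptosis in both AGE groups, unless the siRNA did something else, such as silencing a partly matching survival gene. That is possible at 80 nM, but it would have to double the AGE-induced increment, from 12 to 24 points, while leaving baseline death untouched. The matching 6% values argue against general toxicity. A stress-specific off-target effect could escape that control, but is less likely than the pathway we have demonstrably impaired.

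We can therefore reasonably conclude that Atg5-dependent autophagy probably protects these cells, limiting AGE-induced apoptosis without fully preventing it. A second, non-overlapping siRNA or rescue with siRNA-resistant Atg5 would secure the attribution. Whether AGEs also increase autophagic flux is a separate question, which we would test with a lysosomal inhibitor.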